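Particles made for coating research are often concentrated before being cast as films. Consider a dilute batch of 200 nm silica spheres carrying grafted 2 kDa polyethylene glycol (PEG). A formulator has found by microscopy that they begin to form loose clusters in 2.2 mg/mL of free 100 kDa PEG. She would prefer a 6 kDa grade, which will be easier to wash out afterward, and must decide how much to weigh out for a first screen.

Plan the screen around 100 mg/mL. On PEG-grafted polystyrene of this size, depletion flocculation with 2–8 kDa PEG takes roughly 40–50 times the mass concentration needed with 100 kDa PEG. Evidence for that factor is slight, and it may not transfer to silica, particularly if PEG adsorbs on exposed patches. Use it to place a wide screen that includes lower doses.

Conventional estimates are a poor guide to the upper limit. Hard-sphere theory predicts less than a doubling, and overlap scaling predicts less than a tenfold rise. Both ignore the grafted layer, which may admit small coils and cushion their short-ranged attraction, although this mechanism is unproven. A screen ending at 30 mg/mL could easily miss the transition altogether.

1. Calculate the provisional onset as 2.2 × (40 to 50), or about 90–110 mg/mL. Do not then multiply by a ratio of chain lengths, because the factor already compares masses per volume.
2. Dissolve 3.0 g of the 6 kDa PEG and make it up to 10 mL. This 300 mg/mL stock leaves room above the estimate after mixing.
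3. Place 150 µL of particles, at twice their working concentration, in each of seven tubes. Add 0, 40, 60, 80, 100, 125 or 150 µL of stock, with enough suspending medium to total 300 µL. Each stock volume in µL then equals the final dose in mg/mL.
4. Hold the tubes near 20 °C and watch for rapid bulk separation. Distinctive cluster shapes are unlikely with short chains. Because silica slowly settles unaided, compare every tube with the blank.
5. Narrow the spacing around the lowest positive dose. Search downward if 40 mg/mL is already positive, and upward if all tubes are negative.
6. Dilute a sediment to below its onset and mix gently. Redispersion supports depletion, whereas persistent clumps suggest bridging or another attraction, for which the factor offers no guidance.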